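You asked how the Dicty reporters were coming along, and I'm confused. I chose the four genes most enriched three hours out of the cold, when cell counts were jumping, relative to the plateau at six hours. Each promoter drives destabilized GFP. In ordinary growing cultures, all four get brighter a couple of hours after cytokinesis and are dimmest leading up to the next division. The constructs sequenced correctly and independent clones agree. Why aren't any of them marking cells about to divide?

Your reporters are probably working, but the comparison is likely backward. When counts are jumping, many cells have already finished mitosis. Growing Dictyostelium has essentially no G1 and a short S phase, so your three-hour sample favors early G2 growth genes. Division transcripts peak before counts rise, so they tend to be high on your six-hour plateau, ahead of the second division near eight hours.

The other possibility is that the promoters fire around mitosis and reporter lag accounts for the shift. Mitosis takes only minutes, and destabilizing GFP speeds its disappearance without speeding its maturation. Look at what the four genes encode, since ribosomal or other growth proteins would support the first explanation. For a direct test, film an unsynchronized culture on a gridded dish, fix it and do smFISH for GFP RNA. Transcripts appearing only after division mean you need different promoters, while transcripts in late G2 and mitotic cells mean a faster fluorophore or an MS2 readout could help.

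For new candidates, start by reversing your comparison, taking genes higher at six hours than at three. Timing may differ with your strain and medium, so confirm by sampling hourly for about ten hours, scoring counts and mitotic figures alongside. Choose genes that peak around five to seven hours and fall at the second division. Leave the first two hours out of the comparison. The first division is sharper, but many normal division genes barely rise before it, possibly because the cold distorts that cycle. Favor recognizable mitotic genes. In fact, I'd try the cyclin B, polo kinase and aurora kinase promoters now, checking them in your six-hour sample. Use a fast-maturing protein such as mNeonGreen, and align single-cell traces from ordinary cultures to cytokinesis with gentle illumination, since light readily delays these cells.

If promoters still run late, try a fluorescent cyclin B fusion, which should accumulate through G2 and vanish at mitotic exit. Keep expression low to avoid disturbing mitosis. And hold on to your current lines, as they should make useful early G2 markers alongside a second color.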